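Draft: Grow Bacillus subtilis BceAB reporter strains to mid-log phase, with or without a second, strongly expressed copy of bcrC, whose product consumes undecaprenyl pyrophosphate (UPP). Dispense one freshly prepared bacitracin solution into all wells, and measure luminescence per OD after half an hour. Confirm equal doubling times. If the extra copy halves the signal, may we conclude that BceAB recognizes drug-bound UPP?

Comments: Variable drug potency can be dismissed, since every well shares one fresh solution. However, the argument assumes that an intervention aimed at one molecule changes output only through that molecule. Cells can become broadly less responsive while still dividing normally.

Surplus BcrC can have just this effect, by an unknown route, so your halving might wrongly be credited to UPP. Reports from other labs are mixed, and you should test your own strains. Until then, the result would neither support nor refute the idea. Support requires a change in the dose needed, seen only with the drug that binds UPP.

1. Include a bcrC deletion and its complement, as raising UPP may give clearer evidence.
2. Titrate bacitracin from zero through the subinhibitory range, and do the same with mersacidin, which binds lipid II.
3. Record plateaus, normalize each curve, and fit half-maximal doses.
4. Infer dependence on UPP, though not direct binding, if bacitracin's value moves and mersacidin's holds.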